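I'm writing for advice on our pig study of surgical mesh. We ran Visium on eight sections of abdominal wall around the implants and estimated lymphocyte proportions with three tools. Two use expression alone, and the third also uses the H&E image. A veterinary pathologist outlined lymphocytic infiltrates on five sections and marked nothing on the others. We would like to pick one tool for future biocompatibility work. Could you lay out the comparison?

Audit the outlines before scoring against them. An annotator can skip a whole dense infiltrate, and a tool that detects it is then charged with false positives. If half the positive spots go unmarked, expect a perfect detector's average precision to be about 0.5. The blinded review with controls matters most.

1. Regard every unmarked spot as unverified, including those on your three blank sections.
2. Plot the expression-only estimates beside an image-only lymphocyte classifier, averaged over each spot by pixel overlap. Check that the classifier behaves sensibly on pig tissue. Unmarked areas high in both are suspect.
3. For each tool and section, select unmarked spots above the upper quartile plus 1.5 times the interquartile range. Pool these candidates so that no tool is favored.
4. Add the same number of random other spots, plus outlined positives where available.
5. Decide now which grade counts as positive. Then have a second pathologist grade shuffled, spot-sized crops as low, middle or high infiltration, with groups and predictions concealed.
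6. Code the grades from 1 to 3 and run a one-sided rank-sum test of candidates against random spots. Grades above random and similar to the positives indicate omissions, though a nonsignificant difference does not prove equivalence. Grades similar to random suggest real false positives, perhaps from transcripts diffusing out of nearby infiltrates.
7. Score each tool with the original labels, with individually reviewed spots corrected, and with disputed spots removed. If the order shifts, report the comparison as unresolved.

If you cannot get a reviewer, flag suspect sections and report the exclusion analysis, without relabeling anything from predictions.

Evidence on how often omissions occur is thin, so let your own review show whether they matter here. It can still overlook infiltrates that every tool misses. Your third tool also sees the same image as the reviewer and may share their mistakes, so preferably confirm its calls with an independent lymphocyte stain.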